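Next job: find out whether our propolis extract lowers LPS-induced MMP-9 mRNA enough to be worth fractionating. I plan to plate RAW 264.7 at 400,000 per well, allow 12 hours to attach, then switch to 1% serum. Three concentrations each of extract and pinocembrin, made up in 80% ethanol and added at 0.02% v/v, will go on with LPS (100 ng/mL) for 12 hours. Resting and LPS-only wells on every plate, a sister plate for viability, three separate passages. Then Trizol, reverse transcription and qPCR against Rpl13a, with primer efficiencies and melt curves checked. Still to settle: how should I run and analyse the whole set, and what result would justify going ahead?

The qPCR signal reflects MMP-9 transcript relative to Rpl13a, so anything that lowers that ratio could pass for activity. Ethanol is one candidate, since it can dampen LPS responses and the LPS-only wells apparently lack it. However, 80% ethanol at 0.02% gives 0.016%, or about 2.7 mM, whereas appreciable suppression generally takes tens of millimolar. Solvent is therefore unlikely to mimic a worthwhile effect, although matching it in the control wells costs nothing.

Toxicity is more plausible for a crude extract in 1% serum, and the sister plate addresses it if given identical treatments, including LPS. Polyphenols can reduce tetrazolium dyes directly, so an ATP assay or live cell count is preferable. An inactive extract would leave MMP-9 near the LPS level at all tolerated doses, with any fall confined to doses that damage cells.

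The plan can run as designed, with every condition in each passage, equal RNA input and no-RT controls. Confirm clear LPS induction and steady Rpl13a Ct values, average technical replicates, and analyse ΔCt with passage as a block, comparing each dose with LPS alone by Dunnett's test. Report fold changes with confidence intervals, correcting for efficiency if needed. A reasonable threshold for fractionating is a dose-related reduction reaching about 50%, or one cycle, in all three passages, with viability at roughly 90% or more of the LPS control. Pinocembrin is a useful comparator, but its inactivity would not argue against fractionation, nor would its activity prove that it accounts for the extract's effect.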